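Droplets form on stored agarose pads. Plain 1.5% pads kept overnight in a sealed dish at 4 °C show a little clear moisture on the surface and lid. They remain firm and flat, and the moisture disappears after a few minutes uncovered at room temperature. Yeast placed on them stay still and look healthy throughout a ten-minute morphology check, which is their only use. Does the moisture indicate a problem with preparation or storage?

No, the moisture is normal. Water condenses as the sealed dish cools, and agarose also releases a little liquid as it stands. Firm, flat pads that keep yeast still and healthy are doing their job.

Keep preparing them the same way. Let the dish reach room temperature while closed, then uncover it just until the surface moisture disappears before adding the yeast. If drops from the lid become a nuisance, store the dish upside down, provided the pads stay attached.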